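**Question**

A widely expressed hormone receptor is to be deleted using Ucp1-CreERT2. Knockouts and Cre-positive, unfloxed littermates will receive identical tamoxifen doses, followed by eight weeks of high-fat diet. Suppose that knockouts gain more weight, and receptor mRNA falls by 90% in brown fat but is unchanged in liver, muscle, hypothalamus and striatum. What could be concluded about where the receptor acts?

**Model answer**

Tamoxifen can itself alter adiposity, but both groups receive it equally.

The weaker link is inferring exclusivity from a short survey. A marker can occur in populations never inspected, which then inherit the wrong identity. Thus tumour cells in blood can be mistaken for leukocytes because they display CD45, probably acquired from vesicles. Here, any unsampled cells with an active Ucp1 driver would be silently included in "brown fat", potentially exaggerating its role in weight gain.

The result would establish loss in brown fat, with none detected in four other tissues. The report should add that this line can recombine in a small fraction of choroid plexus cells, which went unexamined. Adding more likely organs is insufficient. Survey a fluorescent reporter cross under matching conditions, then test labelled sites for receptor deletion. If the receptor could influence weight from one, confirm with an independent driver or local deletion.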